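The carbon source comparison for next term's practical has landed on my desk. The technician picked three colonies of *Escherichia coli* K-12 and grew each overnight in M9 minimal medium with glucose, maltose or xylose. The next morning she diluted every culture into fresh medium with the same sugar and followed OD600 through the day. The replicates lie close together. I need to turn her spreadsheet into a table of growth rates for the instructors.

An overnight in defined medium ahead of a sugar comparison makes me pause, because of what can happen in *Streptococcus agalactiae*. There, as few as one to three such cultures can enrich mutants of FabT, the repressor of fatty acid synthesis. With that organism I would want Todd Hewitt precultures, washed cells moved across at the last moment, and *fabT* sequences from the measured populations.

These cultures are *E. coli*, though, which has no FabT and regulates fatty acid synthesis through FadR and FabR. That particular concern does not apply. A single overnight on the test sugar is normal preparation for K-12, and it lets the cells induce the enzymes they will need. I will use her data as they are.

For each well, I will subtract the medium blank and find the interval where ln(OD) rises linearly with time. Its slope is the specific growth rate, and 0.693 divided by that slope is the doubling time. The table will give the mean and standard deviation of the three cultures for each sugar, with a line describing the preculture.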